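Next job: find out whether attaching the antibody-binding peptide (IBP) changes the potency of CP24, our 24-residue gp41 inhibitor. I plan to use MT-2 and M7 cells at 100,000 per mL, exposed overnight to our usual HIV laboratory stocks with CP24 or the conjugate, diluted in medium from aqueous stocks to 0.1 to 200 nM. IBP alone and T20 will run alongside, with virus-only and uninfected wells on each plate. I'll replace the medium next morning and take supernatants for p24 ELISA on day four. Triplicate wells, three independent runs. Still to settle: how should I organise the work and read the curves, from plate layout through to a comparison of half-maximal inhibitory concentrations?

Peptides of this kind bind gp41 during entry and prevent it from folding into the six-helix bundle that drives fusion. Fewer cells become infected overnight, so less p24 accumulates by day four. Since p24 output also needs healthy cells, could toxicity pass for inhibition? The peptides would have to damage cells at 200 nM or below, whereas such damage generally takes micromolar concentrations. Exposure is only overnight, there is no organic solvent, and IBP alone will reveal any effect of the added sequence itself. I can read falling p24 as antiviral activity.

I will use eight threefold dilutions from 200 nM, reaching about 0.1 nM, all calculated on a molar basis. CP24 and the conjugate go on the same plate in triplicate, taking 48 inner wells and leaving six each for virus-only and uninfected controls, with medium around the edge. T20 and IBP go on a second plate with their own controls. Each cell line gets its own set, with the same inoculum, order of addition and medium change throughout. Each run starts from fresh dilutions.

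On day four, I will inactivate the supernatants with detergent and dilute them into the ELISA's standard range. After subtracting the uninfected signal, I will express p24 as a percentage of that plate's virus-only mean and fit a four-parameter logistic curve against log concentration. Both plateaus should be covered, T20 should fall near its usual value, and IBP alone should be flat.

Each run gives one IC50 per inhibitor for each cell line and stock. I will calculate the log of the conjugate-to-CP24 ratio within each run, then report the geometric mean ratio and its 95% confidence interval from the three runs. A ratio above one means that attaching IBP costs potency, below one means a gain, and near one with a narrow interval means that potency is preserved.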